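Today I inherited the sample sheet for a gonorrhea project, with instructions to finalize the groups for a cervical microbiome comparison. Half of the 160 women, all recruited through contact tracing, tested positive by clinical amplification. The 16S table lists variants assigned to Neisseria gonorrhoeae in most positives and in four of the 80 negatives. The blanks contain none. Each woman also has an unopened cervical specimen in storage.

My instinct is to trust the assay with the lower detection limit, but a swab can miss an infection. Assuming 95% clinical sensitivity, 80 detected cases imply about 80 × 0.05/0.95, or four, missed ones. These reads could be real.

I will run replicate gonococcus-specific qPCR on the unopened specimens, alongside blanks and women negative by both methods. Similar chlamydial cases often confirm, on limited evidence, but I cannot assume that rate here, and 16S can confuse Neisseria species. I will reclassify only confirmed women and analyze both sets of labels.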